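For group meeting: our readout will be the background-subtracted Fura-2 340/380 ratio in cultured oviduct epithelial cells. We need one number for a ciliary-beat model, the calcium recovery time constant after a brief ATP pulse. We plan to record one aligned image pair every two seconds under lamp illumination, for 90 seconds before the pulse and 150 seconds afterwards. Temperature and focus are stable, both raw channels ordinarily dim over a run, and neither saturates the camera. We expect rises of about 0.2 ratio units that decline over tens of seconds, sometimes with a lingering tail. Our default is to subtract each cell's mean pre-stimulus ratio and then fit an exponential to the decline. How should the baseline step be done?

Subtracting the pre-stimulus mean is correct only if the ratio would have stayed flat without ATP. Stable temperature and focus, aligned pairs and unsaturated images remove several sources of drift, and two-second sampling is ample for a decay lasting tens of seconds.

The dimming remains. A ratio cancels it only if both channels lose the same fraction of their signal, which has not been established. Simple dye loss would cancel, but bleaching can leave fluorescent products with altered calcium sensitivity, and any residual background matters more as the signal fades.

For scale, suppose a ratio near 1 drifts by 1% per minute. From the middle of the baseline to the end of the recording is 195 seconds, giving an error of about 0.03, or 15% of the response. A 30-second exponential has fallen below 1% by then, so drift would dominate the tail. Upward drift would lengthen the fitted time constant and downward drift would shorten it, while a free offset would absorb only part of the error.

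The tail cannot be used to estimate this drift, because it may contain real calcium. The 45 pre-stimulus points can. With illustrative noise of 0.005 per point, a line through them extrapolates to the end with an uncertainty near 0.006, well below the possible bias. A curved extrapolation would be much less stable.

The baseline step should therefore be to fit a straight line to each cell's pre-stimulus ratio, extend it across the recording and subtract it before fitting the exponential. As the one precaution, record a few vehicle-only runs under identical illumination to confirm that the drift stays approximately linear for the full 240 seconds.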